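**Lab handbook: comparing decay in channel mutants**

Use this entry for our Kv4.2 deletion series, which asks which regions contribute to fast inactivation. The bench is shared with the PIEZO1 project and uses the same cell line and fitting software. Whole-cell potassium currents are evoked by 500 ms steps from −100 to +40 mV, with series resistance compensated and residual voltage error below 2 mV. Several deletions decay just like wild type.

1. Fit every decay with the same exponential model and compare time constants directly, because the clamp keeps the opening stimulus constant.
2. Accept matching values, with narrow confidence intervals, as unchanged inactivation kinetics at this voltage. Fading stimuli can conceal defects, as probably happens when cells relax during PIEZO1 poking, but your voltage does not fade.
3. Skip suction follow-ups, because nothing mechanical drives these currents. Findings on that masking differ between groups, so anyone moving to PIEZO1 should test it there with both stimuli.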